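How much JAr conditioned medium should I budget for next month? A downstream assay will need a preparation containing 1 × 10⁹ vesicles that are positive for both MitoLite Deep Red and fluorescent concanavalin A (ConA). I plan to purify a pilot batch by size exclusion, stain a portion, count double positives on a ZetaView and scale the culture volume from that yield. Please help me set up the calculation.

JAr vesicles show little or no MitoLite signal in particle tracking when MitoLite and ConA are added together. A pilot stained that way would understate your yield and could have you growing far more cells than necessary, so stain it in two stages.

Combine 10 µL of vesicles at about 1 × 10¹⁰/mL with 1 µL of MitoLite diluted 1:50 in PBS. Hold it in the dark at room temperature, taking an hour as a first choice, before adding 1 µL of 480 nM ConA without a wash. Stop at two hours in total and dilute to 1 mL with PBS.

Run matched single stains alongside. Each channel should hold about two thirds or more of its single-stain positive fraction. Any loss beyond replicate variation means your budget will err on the generous side.

Multiply the double-positive concentration in the diluted sample by 100, then by the purified batch volume in mL. Divide by the mL of medium used to get the yield per mL. Budget 1 × 10⁹ divided by that yield, using the count from the sequential stain.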